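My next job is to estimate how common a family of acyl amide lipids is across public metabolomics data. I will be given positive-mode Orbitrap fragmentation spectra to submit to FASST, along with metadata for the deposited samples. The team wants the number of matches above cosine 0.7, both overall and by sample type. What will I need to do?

I can't just count the returned rows, because most hits in this kind of search fail 0.7 on the raw spectra. The reason is unknown, but I can measure the loss. I'll fetch each pair's raw cosine from the GNPS spectrum resolver, using its spectrum identifiers and my search settings, and list failed retrievals separately. Filtering comes next, and the metadata join after that. I'll show the team both sets of counts and whether the pattern across sample types changes. My estimate will come from the hits that pass on raw data.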